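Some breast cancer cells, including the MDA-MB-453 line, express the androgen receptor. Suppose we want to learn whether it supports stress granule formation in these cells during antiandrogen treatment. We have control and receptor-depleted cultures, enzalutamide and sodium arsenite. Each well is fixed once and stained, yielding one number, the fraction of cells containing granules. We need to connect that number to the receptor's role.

A cell scores positive only if stress exceeds its assembly threshold and its granules appear before fixation. Write the positive fraction as F(d, t), for dose d and time t. If knockdown simply adds a lag L, the observed gap is F(d, t) − F(d, t − L). For a short lag, this is approximately L times the slope of the control time course.

The gap therefore exists only while assembly is under way. Late fixation finds both groups on the plateau. Strong stress also erases the gap, probably by overriding the need for a helper. In prostate cells this happens above about 100 µM arsenite, far below the customary 500 µM.

Enzalutamide lowers the threshold, so a dose giving half-maximal assembly in vehicle is already excessive with the drug. The informative dose does nothing alone but works in sensitized cells. The procedure follows from this.

1. Incubate control-siRNA cells for 24 hours with 10 µM enzalutamide or vehicle, then for 60 minutes with 0, 10, 20, 50 or 100 µM arsenite.
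2. Select the lowest dose giving clear granules in combination, with both single treatments at baseline. Begin by expecting about 20 µM.
3. Apply that combination to control and depleted cells, fixing at 30, 60 and 75 minutes. Move these times if controls run faster or slower.
4. Subtract the depleted fraction from the control fraction. An early difference that shrinks toward zero indicates delay, with the receptor dispensable for eventual assembly.
5. Check that both groups respond to high-dose arsenite and retain their G3BP1, YTHDF3, YB-1 and CAPRIN1 levels.
6. Repeat with an independent siRNA. To separate transcript from protein, compare with a protein degrader, confirming that the mRNA remains.

The numerical window rests on one prostate line and one siRNA, so the first two steps must establish whether these breast cells are sensitized at all.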